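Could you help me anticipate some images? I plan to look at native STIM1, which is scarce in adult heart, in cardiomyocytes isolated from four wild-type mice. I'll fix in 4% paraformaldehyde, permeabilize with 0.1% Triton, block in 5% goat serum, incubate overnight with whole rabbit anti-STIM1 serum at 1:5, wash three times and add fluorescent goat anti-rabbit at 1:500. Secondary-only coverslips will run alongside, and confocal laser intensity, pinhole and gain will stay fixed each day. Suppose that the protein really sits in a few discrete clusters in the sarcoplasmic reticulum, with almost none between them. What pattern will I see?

The microscope will report wherever rabbit IgG has stuck, so I need to consider how much is going on. Whole serum contains roughly 10 mg/ml IgG, giving about 2 mg/ml at 1:5. That is hundreds to a thousand times a usual purified primary concentration, and most of it is unrelated to STIM1. Overnight, even weak binding to densely packed, fixed myofibrils and mitochondria could outweigh a scarce target. Goat serum and three washes are unlikely to prevent that.

If STIM1 were absent altogether, I would still expect bright cells. The secondary-only coverslips would look reassuringly dim because they omit the rabbit serum. They do reveal autofluorescence, probably the smaller contribution, while fixed settings simply record the background consistently.

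So I expect widespread fluorescence, probably diffuse with striations, with the few true clusters buried or indistinguishable from other bright spots. It could easily be mistaken for STIM1 throughout the sarcoplasmic reticulum. I would use affinity-purified antibody or titrate the serum from roughly 1:200 to 1:2,000, alongside equally diluted preimmune or normal rabbit serum, and trust clusters only if they disappear in STIM1-deficient cardiomyocytes.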